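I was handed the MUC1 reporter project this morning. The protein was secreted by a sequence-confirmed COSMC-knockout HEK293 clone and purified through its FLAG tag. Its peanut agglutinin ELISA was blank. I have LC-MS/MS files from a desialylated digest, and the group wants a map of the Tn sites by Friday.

Searching only HexNAc is tempting, but COSMC is just the chaperone. The synthase gene survives, and minor core 1 can escape that ELISA yet appear by MS. I would miss those peptides and overstate the reporter's uniformity.

I'll make both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) variable on serine and threonine, allowing mixtures. Labs disagree about this residue of activity, so I'll check our hits for a 162.0528 Da shift and m/z 366.140. If we need zero core 1, I'll request a C1GALT1 knockout and verify its product.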